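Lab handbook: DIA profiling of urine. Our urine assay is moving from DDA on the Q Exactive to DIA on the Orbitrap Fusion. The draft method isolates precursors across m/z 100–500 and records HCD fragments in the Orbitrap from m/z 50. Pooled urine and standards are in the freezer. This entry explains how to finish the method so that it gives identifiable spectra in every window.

Each DIA spectrum contains only the fragments transmitted to the Orbitrap. On the Fusion, those above roughly five times the first mass register poorly.

1. Start near m/z 85, reaching about 425, because the Q Exactive's 50 degrades windows above about 250 here.
2. Collect smaller fragments in another injection starting at 50, because 85 excludes them. Restrict it to precursors below 250.
3. Run a heavy standard at both starts, changing nothing else, because other labs' results are mixed. Stronger heavy fragments at 85 confirm the loss.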